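Can getting ready to measure something switch it off? In rat hippocampal slices, I read, paired electrodes can detect far fewer neuronal connections than voltage imaging. Possibly the approaching glass pipettes release ATP and GTP that mute synapses. Any preparatory step shared by all samples could hide a function this way, however tidy the data.

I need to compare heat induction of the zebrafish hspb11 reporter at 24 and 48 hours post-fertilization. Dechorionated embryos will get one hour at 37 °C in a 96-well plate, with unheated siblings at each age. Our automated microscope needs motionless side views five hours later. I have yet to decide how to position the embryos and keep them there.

Positioning is my shared preparatory step, and if it interferes with the working tissue, every comparison will inherit the interference. Adding tricaine when I load the plate would be my version of the pipette spill, quieting muscle before the stimulus even arrived. I could end up reporting that neither age responds. I have one advantage over the electrophysiologist, who needs the pipette in place while synapses work: my signal accumulates and can be read afterwards.

That matters because warming probably induces this reporter by way of increased muscle activity, and routine tricaine during the heating hour leaves heated embryos indistinguishable from controls. I'll load 20–30 per age and temperature in plain medium, with space to move, and verify extra twitching during heating. Only at the five-hour readout will I add tricaine to about 640 μM and turn them onto their sides.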